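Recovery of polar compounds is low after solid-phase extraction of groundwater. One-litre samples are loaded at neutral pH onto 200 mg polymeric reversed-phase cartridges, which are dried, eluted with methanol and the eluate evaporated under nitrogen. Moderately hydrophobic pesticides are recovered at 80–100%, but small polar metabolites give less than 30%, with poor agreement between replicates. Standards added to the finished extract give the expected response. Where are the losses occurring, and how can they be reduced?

The most likely loss is breakthrough during loading. One litre is a large volume for weakly retained compounds on 200 mg of sorbent, especially acidic metabolites that are ionized at neutral pH. The normal response of standards added to the final extract makes matrix suppression unlikely. Evaporation losses and incomplete elution are the next possibilities.

One experiment will separate these. Load spiked groundwater through two cartridges in series and elute them separately, then elute the first again and collect that fraction on its own. Also spike some methanol and take it through evaporation and reconstitution only. Analyte on the second cartridge shows breakthrough, although very polar compounds may pass through both, so include a 100 mL sample containing the same mass of spike. Much better recovery at that volume confirms it.

For breakthrough, I would load 100 to 250 mL onto 500 mg of sorbent at about 5 mL/min and keep any wash to a few millilitres of water. A smaller final extract or larger injection can recover some of the sensitivity. Acidifying to pH 2 to 3 helps carboxylic acids if they are stable, but can worsen retention of bases. Sulfonic acids and other strong acids are better on a mixed-mode weak anion exchanger, eluted with 2 to 5% ammonia solution in methanol. Bases suit mixed-mode cation exchange, and very polar neutrals often need a carbon sorbent.

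If the evaporation control is low, use gentle nitrogen at 30 to 35 °C, add about 200 µL of water as a keeper and avoid dryness. If the second elution contains analyte, use two 5 mL portions with a short soak, adding acid or ammonia as appropriate.

Add isotope-labelled standards before extraction where available, since they correct for variable recovery. For metabolites that still break through, try direct injection of about 100 µL by LC-MS/MS, which is often sensitive enough for groundwater, or concentrate the water by vacuum evaporation.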